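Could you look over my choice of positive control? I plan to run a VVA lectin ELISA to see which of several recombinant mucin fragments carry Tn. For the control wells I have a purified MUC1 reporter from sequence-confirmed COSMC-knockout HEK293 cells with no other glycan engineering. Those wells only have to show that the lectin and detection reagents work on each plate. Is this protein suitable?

Yes. Purity would matter if you needed material free of core 1. Mass spectrometry finds minor species assigned as core 1 on MUC1 from COSMC-knockout HEK293 cells engineered for core 3, and peanut agglutinin ELISA appears to miss them. Results differ between labs, so a purity claim would call for checking your own batch for site-localized Hex1HexNAc1.

Your control only needs abundant Tn, which a trace of core 1 would not remove. Coat the reporter, include your usual blanks and negative control, and run the plates.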